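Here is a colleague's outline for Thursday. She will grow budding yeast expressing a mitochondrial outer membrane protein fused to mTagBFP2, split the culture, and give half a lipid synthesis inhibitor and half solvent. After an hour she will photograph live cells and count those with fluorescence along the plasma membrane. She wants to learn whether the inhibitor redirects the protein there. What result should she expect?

A quick reading would credit any extra rings to the inhibitor, even if it did nothing. Many mTagBFP2 organelle fusions can show plasma membrane rings that vary between yeast experiments, so she could see them in either sample, both or neither. The likely source is the tag, with blue-channel background an alternative. She should image the untagged parent identically in a session with rings, and add an otherwise identical GFP fusion. I would accept redirection only if that fusion also shows more surface signal with inhibitor than with solvent across several separate days.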